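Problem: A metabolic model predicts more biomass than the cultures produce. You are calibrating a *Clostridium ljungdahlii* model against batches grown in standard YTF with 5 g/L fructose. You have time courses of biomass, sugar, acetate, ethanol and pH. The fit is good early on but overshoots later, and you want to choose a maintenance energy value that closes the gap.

Likely cause: The cultures ran short of iron. Yeast extract and tryptone can supply too little for this organism, which then keeps fermenting while making few new cells. Fitting maintenance to those data would build a medium deficiency into the model. Tight replicates and complete sugar use do not exclude this, and falling pH does not establish acid stress.

Check: Calculate fructose consumed per litre per hour between samples. Look for a prolonged flat or sagging rate while sugar remains. Next, inoculate fresh YTF from a single preculture, with and without 8 mg/L ammonium iron(II) sulfate hexahydrate, which provides 20 µM iron. Include equimolar iron(II) chloride to exclude counter-ion effects.

Remedy: If iron keeps the rate climbing until fructose runs out, recalibrate on supplemented cultures. Plain YTF can cost over a third of the biomass and roughly double batch time, although evidence across ingredient lots is thin. Remeasure products too, because iron can shift them from acetate towards ethanol. If neither iron nor other nutrients help, investigate pH and product inhibition.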